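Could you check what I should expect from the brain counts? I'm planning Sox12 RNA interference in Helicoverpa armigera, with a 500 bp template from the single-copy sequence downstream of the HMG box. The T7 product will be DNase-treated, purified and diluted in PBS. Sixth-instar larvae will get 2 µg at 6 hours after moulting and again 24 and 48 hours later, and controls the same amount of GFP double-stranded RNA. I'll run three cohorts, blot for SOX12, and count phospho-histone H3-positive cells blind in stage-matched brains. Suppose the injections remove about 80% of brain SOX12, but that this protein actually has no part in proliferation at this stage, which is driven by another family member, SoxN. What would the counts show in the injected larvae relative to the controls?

Phospho-histone H3 staining marks cells in mitosis, so your counts will change only if the treatment alters how many cells enter mitosis or how long they stay there. Losing a protein with no role in proliferation should do neither.

The main way to get a misleading drop would be for the double-stranded RNA to silence SoxN too. That generally needs shared stretches of about 19–21 nearly identical nucleotides, and enough of them to lower the protein appreciably. Sox family similarity is concentrated in the HMG box, which your single-copy downstream template excludes, so meaningful cross-silencing is unlikely. A quick search of the fragment against the transcriptome would confirm this.

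Repeated injections could also stress the larvae or delay development, changing mitotic counts indirectly. Your GFP controls receive the same wounds and RNA load, and you are matching brains by stage, so little of that should appear as a difference between groups.

You should therefore see about the same number of positive cells in Sox12-injected and control brains, a ratio near one across the three cohorts, even though the blot shows SOX12 down to about 20%. SoxN remains intact and continues to drive proliferation.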